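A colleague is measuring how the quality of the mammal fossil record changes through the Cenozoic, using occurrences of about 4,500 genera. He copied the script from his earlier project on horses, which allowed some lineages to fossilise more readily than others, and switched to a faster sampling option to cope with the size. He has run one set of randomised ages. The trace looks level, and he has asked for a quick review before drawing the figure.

The figure should wait. His script now combines PyRate's Gibbs sampler with Gamma preservation heterogeneity (-mG), which can give false convergence. Another replicate might look equally level at a very different rate. The evidence comes from marine genera, so his run may be sound, but its trace cannot establish that, and no correction factor exists.

He should remove -mG, which ought to bring Gibbs into near-exact agreement with Metropolis-Hastings. The horse data offer a convenient check.

The rerun needs ten replicates, ages drawn per collection, and records outside the focal interval where available. He should consult -PPmodeltest, specify -pP 1.5 0, and run at least 10 million iterations with 10% burn-in, until every effective sample size clears 200. Above all, he should compare replicates in each time bin before averaging, and investigate large discrepancies with independent chains on unchanged ages.

His caption must acknowledge that lineages share a preservation rate. If that is unacceptable, he can use -mG with Metropolis-Hastings on individual families. Retaining it under Gibbs requires long independent runs that agree.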